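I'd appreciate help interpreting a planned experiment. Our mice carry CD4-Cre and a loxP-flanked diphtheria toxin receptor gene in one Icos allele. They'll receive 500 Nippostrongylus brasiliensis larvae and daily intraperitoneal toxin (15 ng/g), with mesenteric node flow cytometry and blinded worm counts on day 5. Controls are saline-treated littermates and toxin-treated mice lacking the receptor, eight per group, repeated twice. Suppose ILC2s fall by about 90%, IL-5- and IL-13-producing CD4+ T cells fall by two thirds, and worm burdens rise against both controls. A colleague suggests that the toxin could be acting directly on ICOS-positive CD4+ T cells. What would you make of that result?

Your colleague's idea requires the T cells to carry the receptor, since mouse cells are otherwise highly resistant to diphtheria toxin. Activated CD4+ T cells do express ICOS, but CD4-Cre excises the loxP-flanked receptor gene at the double-positive stage in the thymus, long before infection. ILC2s do not pass through that stage, so they keep the gene and remain sensitive.

Excision by CD4-Cre is typically nearly complete. Killing the few percent of T cells that might escape it could not plausibly remove two thirds of the cytokine producers. Receptor-independent toxicity is covered by your toxin-treated mice lacking the receptor, while the saline-treated littermates cover the genotype, including the loss of one Icos copy.

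I would therefore read the T cell decline as a consequence of ILC2 depletion. The result supports ILC2s being needed for a full early Th2 response and for normal worm control. The higher burden could reflect lost IL-13 from both populations, and direct killing of T cells is a very unlikely explanation.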